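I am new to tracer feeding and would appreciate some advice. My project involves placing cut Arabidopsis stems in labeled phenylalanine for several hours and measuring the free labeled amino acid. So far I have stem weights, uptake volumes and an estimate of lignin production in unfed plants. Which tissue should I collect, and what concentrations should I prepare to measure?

Collect the lowest 2 cm separately from everything else. With a feed near 0.3 mM, plan for tens of nmol/g of free label there and 20–30 times less above, even though native phenylalanine is evenly distributed. The lignifying base probably strips it from the rising sap.

Your uptake figures provide just a ceiling. Deducting unfed lignin production can leave an upper-stem estimate a hundred times too high, since added phenylalanine appears to increase its own consumption and much of the label goes to unknown destinations.

Cut under water, keep the cauline leaves, and feed in Murashige and Skoog medium. Begin with a small run, rinsing and extracting each successive 2 cm length. Set upper-stem standards around one-twentieth of the basal result, initially spanning about 0.2–100 nmol/g, and measure the unlabeled pool alongside. For flux work, combine about ten bases per replicate and try more than one dose.

These expectations come from a narrow set of conditions, so trust your own profile if it differs.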